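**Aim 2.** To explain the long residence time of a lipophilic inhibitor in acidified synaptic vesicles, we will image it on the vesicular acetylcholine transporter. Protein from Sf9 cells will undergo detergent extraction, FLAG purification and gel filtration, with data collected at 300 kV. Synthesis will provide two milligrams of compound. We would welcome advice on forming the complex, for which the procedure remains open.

**Colleague's comments.** The residence time belongs to a system that your purification dismantles. Without the bilayer and its gradient, a ligand may enter or leave at quite different rates, so an early exposure cannot be assumed to last.

With too little compound for every buffer, you might be drawn to a single addition at extraction. Your protein's relative VMAT2 can come through that procedure empty, even with reserpine, which is reputed hardly ever to dissociate. No cause has been established, and other groups have had mixed outcomes. Still, you risk a structure that says nothing about your compound, so write in a check.

I suggest committing the compound to the purified transporter, since VMAT2 at least can bind its inhibitor there without a gradient. Specify 100 µM, above the protein concentration, for two hours on ice as a starting condition. State that any drug-induced heavy fraction will be searched for Sf9 proteins by mass spectrometry, because a recruited host complex could be mistaken for an oligomer or for evidence of binding. Define success as pocket density that appears in dosed grids and is missing from undosed ones.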